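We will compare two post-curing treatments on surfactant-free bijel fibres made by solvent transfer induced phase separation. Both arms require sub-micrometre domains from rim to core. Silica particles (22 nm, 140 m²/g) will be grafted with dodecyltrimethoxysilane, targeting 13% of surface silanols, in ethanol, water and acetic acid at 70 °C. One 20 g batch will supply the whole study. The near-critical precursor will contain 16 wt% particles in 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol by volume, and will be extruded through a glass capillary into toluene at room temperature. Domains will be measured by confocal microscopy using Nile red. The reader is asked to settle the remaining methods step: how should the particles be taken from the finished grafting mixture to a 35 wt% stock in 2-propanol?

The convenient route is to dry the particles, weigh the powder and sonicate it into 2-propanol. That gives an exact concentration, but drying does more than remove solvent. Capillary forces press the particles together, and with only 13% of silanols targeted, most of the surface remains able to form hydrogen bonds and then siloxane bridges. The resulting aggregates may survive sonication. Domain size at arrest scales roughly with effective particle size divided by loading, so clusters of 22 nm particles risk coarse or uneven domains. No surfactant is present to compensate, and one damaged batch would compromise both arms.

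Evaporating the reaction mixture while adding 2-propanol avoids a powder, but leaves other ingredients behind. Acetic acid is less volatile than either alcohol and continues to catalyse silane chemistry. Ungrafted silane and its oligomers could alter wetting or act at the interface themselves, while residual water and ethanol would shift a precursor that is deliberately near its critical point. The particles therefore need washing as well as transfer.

Clean liquid does not guarantee a suitable surface, however. The ungrafted silanols are weak acids, and they leave an acetic acid mixture largely protonated. Washing supplies no base to ionise them, so the workup also chooses the charge with which the particles meet the interface. Charge could help by keeping them dispersed or hinder by opposing adsorption, and the stated facts do not settle which effect wins.

The direction has to be taken from experiment, where the evidence is still slim. Three water washes leave the dispersion near pH 3, and those particles give domains of around 10 µm. Raising the pH to about 8 before transfer gives sub-micrometre domains at this grafting level. The effect survives the move into alcohol, although its mechanism is unproven and the optimum is specific to this formulation.

The cooled mixture should therefore be centrifuged and washed three times in water, then brought to a measured pH of 8 with 0.1 M NaOH. It should next be centrifuged and redispersed in 2-propanol twice, without ever drying, and adjusted to 35 wt% using the dry mass of an aliquot. A small portion should go through this route first, and its fibres should be measured from rim to core before the remaining batch is committed.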